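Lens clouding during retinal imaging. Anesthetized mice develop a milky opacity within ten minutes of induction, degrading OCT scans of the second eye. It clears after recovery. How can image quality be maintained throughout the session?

This reversible cataract comes mainly from corneal drying once blinking stops, made worse by cooling and ketamine/xylazine. It is much easier to prevent than to reverse.

- Cover both eyes with hypromellose gel immediately at induction. Leave the waiting eye covered, and scan through a contact lens or apply saline every minute or two.
- Keep the mouse at 37°C from induction onward, including on the stage.
- Dilate with tropicamide and set up the scanner beforehand, so both eyes are finished within ten minutes.
- If clouding persists, switch to 1 to 2% isoflurane if you aren't already using it, keeping the gas flow off the eyes.

Once a lens clouds, let the mouse recover and rescan another day. Alternate which eye goes first to avoid biasing comparisons.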